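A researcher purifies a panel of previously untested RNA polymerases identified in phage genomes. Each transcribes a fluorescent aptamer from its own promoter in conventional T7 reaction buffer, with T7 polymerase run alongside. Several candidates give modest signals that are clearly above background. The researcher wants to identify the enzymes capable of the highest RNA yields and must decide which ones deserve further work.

1. What could an immediate ranking get wrong?

It could reject productive enzymes. T7 buffer can understate those peaking near pH 6.5 by roughly two- to sixfold.

2. Would adding pH 7.0 settle the matter?

No. A narrow peak can remain mostly hidden there. Its prevalence is unknown, so each candidate needs testing.

3. What should precede any rejection?

Run every enzyme at pH 6.5 in MES and 7.5 in HEPES. Read after dilution into one neutral dye buffer, then divide each best blank-subtracted signal by T7's best.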